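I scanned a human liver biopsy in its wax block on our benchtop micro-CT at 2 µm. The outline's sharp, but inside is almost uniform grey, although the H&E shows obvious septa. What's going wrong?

Most likely you have too little contrast for the noise in the scan. Unstained liver can be difficult in wax, and results vary between labs. Septa and hepatocytes absorb X-rays almost equally, whereas the boundary with wax or air shows up readily. The sharp outline argues against gross movement or poor alignment, and smaller voxels would only add noise.

First rule out the display, since a grey scale stretched from air to wax can hide real differences. Open the 16-bit or 32-bit reconstruction, set the window on the tissue alone, and average five to ten slices just beneath the cut face, where you can compare with the H&E. If septa emerge, the information is there and a cleaner scan should help. If you only have 8-bit images, reconstruct again with a narrower range.

The other likely contributor is a beam that is too hard. I'd rescan at about 40 to 50 kV with no filter and 4 to 6 µm voxels, which is ample for septa, averaging frames overnight with drift correction. Take off the cassette and trim the wax to a narrow core if you're allowed, because both absorb photons and add no information. Scan the H&E's matching region first to keep the trial manageable.

Propagation-based phase contrast is the best way to gain contrast with the block intact, so try it in that rescan. A benchtop system with a small source spot may give some if you increase the detector distance and apply Paganin phase retrieval, but a synchrotron is much more dependable for this.

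Failing that, freeze-drying fixed, unstained liver can reveal septa and sinusoids, because air gives more contrast than wax. Acidify with acetic acid, wash in PBS then ultrapure water, dehydrate in ethanol, snap-freeze, lyophilise and scan dry. Rehydrate and embed afterwards for H&E or immunostaining. Architecture largely survives, but pieces can shrink to two-thirds of their length. This may not work everywhere, or on dewaxed tissue, so check it and your antibodies on spare liver against a routinely processed piece.

Alternatively, dewax in xylene, take the tissue through ethanol, and stain in about 1% PTA in 70% ethanol for one to three days. PTA binds collagen well and usually brings out fibrosis. Iodine works overnight and largely washes out, but is less selective. Staining or drying can affect later histology or molecular tests, so get the pathologist's agreement and cut spare sections first. If the tissue can't be altered, registered serial sections stained with Sirius red will also show the septa in 3D.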